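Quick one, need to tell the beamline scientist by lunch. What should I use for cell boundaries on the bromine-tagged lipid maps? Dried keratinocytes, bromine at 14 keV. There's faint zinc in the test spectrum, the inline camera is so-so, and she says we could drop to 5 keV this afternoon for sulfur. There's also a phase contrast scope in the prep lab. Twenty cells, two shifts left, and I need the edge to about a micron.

Tell her you'll stay at 14 keV, and use the phase contrast scope for the boundaries. A 40x objective should give you the edge to about a micron without costing beamtime. Photograph all twenty cells dry, before scanning, along with a stage micrometer and overview images that include a window corner. Use the inline camera just for finding them again.

Registration will limit your accuracy. Leave about 5 microns of bare window around each cell, use steps of 0.5 micron or less if the beam size allows, and align on at least three features visible in both images, such as debris specks or zinc-rich nuclei. Keep a fourth aside to measure the error. Avoid aligning on the bromine outline, since that assumes the lipid reaches the edge, and check whether the X-ray view is mirrored.

Ask her to save full spectra at every pixel, plus differential phase contrast if the beamline has it. The 14 keV beam already excites potassium, chlorine and sulfur, and adding these to the zinc or looking at the Compton scatter may give you an outline that is automatically aligned with the bromine. I wouldn't rely on faint zinc alone, because it fades at the thin margin and makes cells look too small.

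Try one cell before lunch if you can. If the fourth landmark lands within a micron, or the X-ray outline matches the photograph, carry on with the rest.

If both checks fail, take up the 5 keV offer, since keratinocytes are rich in sulfur and it is excited much more efficiently there. Finish all the bromine maps first and switch once, even if that means waiting until the last shift, because the more strongly absorbed beam can shrink dried cells. This doesn't happen in every setup, so photograph a spare cell before and after a 5 keV scan to check that its edge holds to a micron. Use helium if available and a short dwell, and ask how long retuning takes. With eight-hour shifts, 30 minutes per bromine map leaves six hours for setup and that fallback.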